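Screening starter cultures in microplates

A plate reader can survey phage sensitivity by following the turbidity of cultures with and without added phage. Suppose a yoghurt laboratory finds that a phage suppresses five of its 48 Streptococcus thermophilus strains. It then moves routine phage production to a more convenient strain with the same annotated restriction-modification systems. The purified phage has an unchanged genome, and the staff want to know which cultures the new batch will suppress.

The old curves describe the phage as made by its former host. Incoming phage DNA meets a cell's defences in broth just as it does on agar, and methyl groups acquired in the previous host can protect it from restriction. Standard sequencing does not show these groups, CsCl purification does not remove them, and matching gene lists do not establish equal methylase activity.

The laboratory should therefore prepare stocks on both hosts and run them against the whole panel in triplicate, with equal phage titres, equal cell densities and phage-free controls. One inhibition threshold should apply throughout. Agreement is expressed as Dice similarity: twice the number of strains suppressed by both stocks, divided by the sum of their individual counts.

Until then, forecasts should allow severalfold change. On spot plates, a move from around one strain in ten to seven in ten is possible. That scale rests on limited evidence, with methylation unconfirmed, and must be checked in broth. Strains lacking the receptor should remain resistant. Any newly suppressed strain needs dilution plating to establish productive infection.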